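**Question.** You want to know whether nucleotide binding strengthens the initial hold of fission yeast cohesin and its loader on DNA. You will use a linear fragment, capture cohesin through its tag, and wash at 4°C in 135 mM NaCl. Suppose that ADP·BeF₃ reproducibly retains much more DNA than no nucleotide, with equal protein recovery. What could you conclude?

**Model answer.** A positive signal from a deliberately stalled reaction invites caution, because early progress is easily mistaken for completion. With cohesin, blocking hydrolysis traps a gripping intermediate that already encircles DNA. On plasmids it imitates completed loading in both cold salt washes and linearization tests, so loading measurements need an hour in high salt at 32°C to remove it.

That error, however, requires a claim about a later step than the one measured. This question concerns the initial hold, so the intermediate is the very thing sought. Cold washing at about 135 mM NaCl is the appropriate way to preserve it on linear DNA.

I would conclude that the nucleotide-bound complex grips DNA more stably, without needing hydrolysis. I would keep the cold washes as planned, omit any warm incubation, and report the fraction of input retained above background as gripping.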